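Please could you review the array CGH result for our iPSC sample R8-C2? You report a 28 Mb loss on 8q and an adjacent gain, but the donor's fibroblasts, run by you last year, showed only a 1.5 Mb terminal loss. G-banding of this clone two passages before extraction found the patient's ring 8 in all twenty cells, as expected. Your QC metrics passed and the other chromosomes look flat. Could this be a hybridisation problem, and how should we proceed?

A hybridisation problem is unlikely, and the best explanation is that the ring has rearranged in this clone. Technical artefacts usually produce noise or waves across many chromosomes, whereas a large loss beside a gain on the ring chromosome fits breakage and refusion. Rings can form dicentrics after sister chromatid exchange, break at mitosis and reseal with segments missing or duplicated.

The G-banding does not exclude this. Rings are difficult to band, and a gain can offset a loss, leaving one of similar size. The change could therefore have arisen during reprogramming or expansion, or in a rare founding fibroblast. A variant could also have expanded after karyotyping, although a complete takeover in two passages is less likely.

The first step on our side is to compare both probe-level profiles and check sample tracking. A loss in every cell should approach a log2 ratio of −1, against about −0.4 for half the cells, and the original 1.5 Mb region should still be deleted. Meanwhile, please ask your cytogeneticist to re-examine the ring's size and banding with the new coordinates in hand.

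For confirmation, please send fresh DNA from the current culture and your earliest stock, plus the karyotyped passage if available, ideally about 1 µg each. I would use a SNP array, which independently checks copy number, mosaicism and identity against the fibroblasts. For a quicker, cheaper answer, use ddPCR within the lost and gained segments. Metaphase FISH would show whether the extra material is on the ring. If these tests show only the original deletion, we should retest the first extract for a sample or assay error.

Please pause experiments on R8-C2 and flag its recent data. If the early stock has the original ring, re-expand and bank from it, and otherwise switch to another verified clone. Rings remain unstable, so save a cell pellet from each experiment to check what those cells carried.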